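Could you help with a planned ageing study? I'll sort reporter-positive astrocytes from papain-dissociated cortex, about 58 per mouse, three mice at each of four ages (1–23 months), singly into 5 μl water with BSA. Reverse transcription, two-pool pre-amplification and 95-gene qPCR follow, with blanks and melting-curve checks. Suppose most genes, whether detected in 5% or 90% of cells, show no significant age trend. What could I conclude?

If I imagine wrongly concluding that these genes are stable, despite clean blanks and good melting curves, I first suspect how few positive cells were counted. Those controls check that signals are real, but say nothing about missed transcripts. A gene detected in 5% of cells gives about three positives per mouse, or nine per age. Sampling noise on nine is roughly three, so a halving would usually be missed, and even a doubling easily could be. Losses during reverse transcription and division between pre-amplification pools can further thin scarce templates, and three cells say little about a mouse's expression level. False negatives are therefore likely for any such genes that do change.

At 90% detection, I have about 52 positives per mouse and sampling error of roughly four percentage points. A fall to 60% should show, and a twofold change in level may well show if the mice are reasonably consistent. However, detection frequency is near its ceiling, so I would need the Cq values to see increases.

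I also wonder whether papain digestion and reporter gating lose the most altered old astrocytes. Hiding a broad shift would require strong selection, which I have no particular reason to assume, though a small fragile subset could disappear. That mainly limits the claim to the cells recovered.

I would conclude that well-detected genes show no large, steady age trend in recovered reporter-positive astrocytes, provided their mouse-level confidence intervals exclude such changes. For rarely detected genes, I would call the result inconclusive, so I would not write that most genes are unchanged with age. To assess those, I would run qPCR on pools of thousands of astrocytes from the same sorts, where a 5% subset contributes a hundred or more cells.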